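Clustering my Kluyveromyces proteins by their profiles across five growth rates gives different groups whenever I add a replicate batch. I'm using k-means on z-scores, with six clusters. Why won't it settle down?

Most likely your data don't contain six distinct groups. Across five growth rates, proteins mostly form a continuum from rising to falling, and k-means cuts it at arbitrary places that move with each batch. Z-scoring makes this worse by inflating the noise in flat proteins until it looks like a real profile.

First rule out the algorithm by rerunning identical data with several seeds. If the groups change, use 50 to 100 starts (R defaults to one). Compare runs by cross-tabulation or the adjusted Rand index, since cluster numbers are arbitrary.

Next, run a PCA of the samples using normalized log2 intensities. If they separate by batch, include batch in your statistical model and use limma's removeBatchEffect before clustering. This requires growth rates to overlap between batches. Also restrict the comparison to proteins measured well in every batch, because changing missing values and imputation can reshuffle the groups.

Then remove the flat proteins. I'd keep those passing a limma F-test across growth rates at 5% FDR, with at least a 1.5-fold range, and only then average replicates and z-score. Plot these proteins on their first two components. A smear or arc suggests a continuum, while separate clumps support clustering. Try k from two to eight, resampling replicates about 100 times, and look for clusters with mean Jaccard similarity above about 0.75. You may find that only two or three survive.

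If nothing beyond up and down is stable, fit each protein against growth rate and classify it as rising, falling, curved or without a clear trend. You can run enrichment on the ranked slopes, which should get more precise as you add batches.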